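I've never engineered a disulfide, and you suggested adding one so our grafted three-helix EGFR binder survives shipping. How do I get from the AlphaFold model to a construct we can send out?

Run the model through Disulfide by Design 2 to find interhelical pairs with Cβ atoms about 3.5 to 4.5 Å apart and χ3 near ±90°. Keep those in confidently predicted regions, sparing residues that contact EGFR or shape the graft. Repredict the mutants and order three separately, since some will fail: ideally one joining the far ends of the graft-bearing helices, one near the graft junctions, and one tying the graft to the remaining helix.

Express them alongside the parent in SHuffle cells at 16 to 25 °C, or in the periplasm if oxidation is poor, and purify without reducing agents. Look for a monomer on a nonreducing gel, a 2 Da mass loss and negative Ellman's.

Measure each variant's KD and off-rate beside the parent's, since even a distant crosslink may reposition the graft and weaken or markedly tighten binding. Send the tightest binder that survives a week at 37 °C plus a few freeze-thaws. If none beats the parent, ship that on dry ice.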